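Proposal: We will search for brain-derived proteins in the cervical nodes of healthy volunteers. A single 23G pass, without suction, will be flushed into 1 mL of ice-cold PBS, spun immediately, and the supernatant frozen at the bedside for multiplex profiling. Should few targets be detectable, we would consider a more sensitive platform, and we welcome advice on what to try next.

Review: Degradation is the obvious fear, but cold buffer and immediate freezing leave little opportunity for it. I am more concerned that everything depends on one minute specimen, of unknown size, dispersed in far more liquid. Under those conditions a component can be plentiful at its source and still vanish from the assay because too little was collected. The flush dilutes your needle's contents about a hundredfold, so a meager pass could persuade you that brain proteins never reach the node.

Before changing platforms, add a second pass into the same node with a fresh needle. On limited evidence, its first flush recovers more protein and varies less between donors. The first puncture may loosen the tissue, though that is conjecture. Keep this 1 mL separate, spin at 400 g for five minutes, and store the supernatant at −80°C.

It may look bloody, but carryover does not appear to explain the richer profile. Check this with finger-prick blood taken into an identical needle and flushed identically, counting under one detection rule the proteins found only in the aspirate. To attribute any of those to brain drainage, include a comparison node from another region.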